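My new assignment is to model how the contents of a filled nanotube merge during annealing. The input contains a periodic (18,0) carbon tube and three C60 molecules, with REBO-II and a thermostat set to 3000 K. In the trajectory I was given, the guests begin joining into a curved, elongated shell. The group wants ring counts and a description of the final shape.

The usual choice is unmodified REBO-II, whose drawback with hydrocarbon guests is that bound hydrogen stalls fusion. Growing ribbons then takes slightly weaker C–H bonds, with enough edge hydrogen left to prevent curling. But my guests are C60, and this cell contains only carbon. Altering a C–H parameter would change no force, and the curved shell cannot reflect lost edge caps. It is what merging fullerenes ordinarily produce. I'll keep the standard potential, finish the anneal, minimize, and report the ring counts and shape as they come.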